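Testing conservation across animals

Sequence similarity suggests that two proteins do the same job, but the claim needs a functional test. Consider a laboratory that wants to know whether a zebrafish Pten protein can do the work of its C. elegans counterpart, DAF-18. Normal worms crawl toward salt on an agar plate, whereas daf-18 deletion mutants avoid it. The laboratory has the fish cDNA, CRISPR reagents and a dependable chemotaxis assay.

Borrow the complete arrangement that works for human PTEN at this locus: the daf-18 promoter, GFP::T2A, the in-frame cDNA with its stop codon, and the unc-54 3′ UTR, with the selection cassette left downstream. Simply exchanging coding regions, while keeping the worm gene's promoter and 3′ UTR, can give a correctly transcribed allele that behaves as a null even when the protein can substitute. Low protein output is suspected but unproven. Because support comes from one gene, assay your strain beside wild type and a matched deletion before judging conservation.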